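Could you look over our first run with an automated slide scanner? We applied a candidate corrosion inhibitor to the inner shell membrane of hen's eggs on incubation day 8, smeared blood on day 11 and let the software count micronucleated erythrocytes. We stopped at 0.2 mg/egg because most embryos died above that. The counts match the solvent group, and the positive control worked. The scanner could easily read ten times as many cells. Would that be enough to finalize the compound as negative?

More cells would sharpen your estimate, but the weakness here is the dose. Some genotoxins kill day-8 embryos before inducing micronuclei, and no scanner can count damage that never formed. Heavy mortality below 1 mg/egg with flat counts calls for a retest on day 9, when embryos may tolerate roughly two to ten times more.

First, find the limit afresh with one day-9 application. Go beyond 2 mg/egg if solubility permits, looking for the highest dose that leaves at least 40% alive. This matters most, since staying at 0.2 mg would throw away the benefit.

Next, run three or more doses up to that limit alongside solvent and positive controls, with up to 18 eggs in toxic groups. Dose each egg once, as daily applications have no demonstrated detection advantage.

Collect blood on day 11 as before, and score 1,000 erythrocytes from each of six viable eggs per group. Compare against historical controls scored the same way.

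Support for the later schedule comes from few compounds, so let your range-finder show how much tolerance you actually gain.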